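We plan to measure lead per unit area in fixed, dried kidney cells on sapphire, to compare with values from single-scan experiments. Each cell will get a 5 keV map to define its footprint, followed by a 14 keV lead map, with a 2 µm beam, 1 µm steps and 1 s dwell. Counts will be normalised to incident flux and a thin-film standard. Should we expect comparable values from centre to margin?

Differences in beam intensity are the obvious objection, and your normalisation deals with them. The less obvious difference is that your specimens undergo an extra measurement before the one you care about. Should that step change their dimensions, any quantity expressed per unit area changes too, even with nothing gained or lost.

Your extra step is the 5 keV scan, which can make cells shrink although they're fixed and dry. Absorbed dose is probably responsible. The same lead would then occupy less space, raising the average over the pixels still on the cell. Meanwhile, the margin of your earlier footprint would cover empty substrate and read low. You could conclude that lead concentrates centrally when it was evenly spread, and aligning on a substrate mark wouldn't repair that. Results from different labs conflict, so there's no correction factor to offer you.

Acquire the lead map at 14 keV first, so that it's the cell's first exposure, just as in the experiments you're comparing with. Keep the full spectra, because if zinc shows the footprint you can omit 5 keV altogether. Otherwise run it last, at the shortest workable dwell, chosen on spare cells. Test for shrinkage by measuring each cell in photographs from before and after the run. Wherever the late footprint misses the original edge by more than about a beam width, draw your mask from the initial photograph.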